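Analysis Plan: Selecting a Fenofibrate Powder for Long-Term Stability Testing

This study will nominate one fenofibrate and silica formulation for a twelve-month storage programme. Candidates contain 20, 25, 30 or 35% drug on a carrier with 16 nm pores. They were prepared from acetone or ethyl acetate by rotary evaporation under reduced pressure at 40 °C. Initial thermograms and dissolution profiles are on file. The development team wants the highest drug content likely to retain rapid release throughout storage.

Candidates will be remade at the solvent's atmospheric boiling point before any loading is selected. Evaporation at 40 °C can leave crystals and markedly slow release, so ranking the existing powders could reject a workable loading. Hot solvent probably keeps fenofibrate dissolved while it enters the pores. Heating the bath under vacuum is not equivalent, because the reduced pressure holds down the boiling temperature.

Preparation will use ethyl acetate, since powder from boiling acetone can start well and deteriorate on storage. For 30% loading, 2.4 g of drug will be dissolved in 100 mL and combined with 5.6 g of silica. Other loadings will keep total solids at 8 g. Each suspension will rotate at about 50 rpm in vented apparatus, boiling at 77 °C until visible liquid is gone, normally within 30 minutes. Drying below 10 mbar for 30 minutes and a residual solvent assay will follow. The drying temperature will be recorded, as no optimum is established.

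Powders will be examined fresh and after eight weeks in closed vials at 40 °C and 75% humidity. Melting near 80 °C will be read as suggesting external crystals, and melting at 60–65 °C as suggesting confined ones. X-ray diffraction will accompany every thermogram to detect overlooked traces. Every sample will also undergo two hours of non-sink dissolution, to reveal slow release or precipitation even in nearly amorphous material.

The process advice rests on one silica at laboratory scale, so its benefit will be verified at matched solvent and loading. Hot and cool profiles will be declared different if f2 = 50 log10[100/√(1 + D)] is below 50, with D the mean squared difference in percent released over the sampling times.

The highest loading that retains rapid release without crystal growth will be nominated. We anticipate a ceiling near 30%, as higher contents tend to crystallize despite hot processing.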